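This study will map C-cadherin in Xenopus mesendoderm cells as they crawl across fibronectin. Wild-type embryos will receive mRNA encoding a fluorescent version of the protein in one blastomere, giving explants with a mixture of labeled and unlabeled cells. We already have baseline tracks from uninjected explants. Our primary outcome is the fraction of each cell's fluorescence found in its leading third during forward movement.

We will analyze a reporter lacking extracellular repeats EC2–EC4, with mCherry replacing its cytoplasmic tail. Both changes matter because excess full-length cadherin can halt movement, while a non-adhesive version retaining its tail resembles a dominant negative, probably competing for catenins. The doubly deleted protein should follow native cadherin by pairing sideways with it. Since support comes from one zebrafish neuron type, localization will be scored only after the reporter colocalizes and co-immunoprecipitates with tagged full-length C-cadherin, and the brightest cells match unlabeled neighbors in speed and direction.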